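Someone counting transfer RNA genes in a draft bacterial genome might decide that the organism had lost dozens. In fact, short unpaired reads cannot span the repeats containing those genes, so they fall out during assembly at any depth. Whenever a method handles some sequences badly, its output understates what the sample contains.

**Exercise.**

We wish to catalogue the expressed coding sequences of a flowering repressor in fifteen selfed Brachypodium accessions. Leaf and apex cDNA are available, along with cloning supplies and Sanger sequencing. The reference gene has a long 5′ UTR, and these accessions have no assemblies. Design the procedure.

**Solution.** We must infer what each sample contains from what a copying reaction returns, and templates that copy inefficiently will be undercounted. PCR takes the place of assembly, and a disfavoured transcript that of the vanished genes, so the catalogue could omit an accession's main form. Because this loss occurs before sequencing, the remedy belongs in the amplification.

Selfed plants may carry duplicated first exons, whose differing 5′ UTRs can leave the majority clone at the mercy of the primer. Design two non-overlapping forward primers, one close to the start codon and one farther out. Pair each separately with one 3′ UTR primer for every accession, keeping tissues apart. Sequence about twelve clones per reaction. Where primers disagree or a second form recurs, apart from splice variants, sequence the genomic locus with its upstream region and catalogue each form under its copy.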